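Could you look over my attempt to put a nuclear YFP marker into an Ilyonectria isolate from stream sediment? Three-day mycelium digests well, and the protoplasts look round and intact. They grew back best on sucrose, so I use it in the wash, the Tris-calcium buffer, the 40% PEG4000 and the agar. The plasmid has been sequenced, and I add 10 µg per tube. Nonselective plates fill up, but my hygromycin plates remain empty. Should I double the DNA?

What catches my eye is that you chose your transformation sugar by regrowth. A sugar can be excellent for regeneration and nearly useless during DNA delivery. For Ilyonectria, switching to mannitol can raise yields by tens of times or turn empty plates into productive ones, so try that before adding DNA.

Dissolve 20 g mannitol and 0.735 g CaCl₂·2H₂O with 5 mL of 1 M Tris-HCl, pH 8.0, and bring to 100 mL. Use this both to suspend the protoplasts and to prepare your 40% PEG4000. It is close to saturation, but don't let that put you off. Warm it and inspect for crystals before use.

This advice rests on very few isolates, so check yours. Run mannitol, sorbitol and sucrose at 200 g/L against 20%, 40% and 60% PEG, three tubes apiece, adding 1.10 M sucrose as a molarity control. Use one protoplast batch, one DNA dose and one agar, which can remain your sucrose agar. Keep whichever pairing gives the most transformants, verifying YFP and PCR against the parent after six subcultures.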